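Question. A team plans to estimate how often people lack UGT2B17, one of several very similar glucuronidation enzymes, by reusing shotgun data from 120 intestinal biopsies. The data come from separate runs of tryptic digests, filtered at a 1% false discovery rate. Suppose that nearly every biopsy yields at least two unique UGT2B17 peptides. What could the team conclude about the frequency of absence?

Model answer. The estimate depends on turning a few detections into a claim of presence, for a target surrounded by close relatives. Wherever a measurement has a background, a threshold below that background puts negatives and positives in the same class. Demanding no signal at all before declaring absence may leave nobody in the negative class.

Here, biopsies without the gene can still yield several supposedly unique peptides. Carryover and misassigned spectra from related enzymes are possible, unproven sources, and the 1% filter does not exclude such background. The team could therefore call absence rare when it is common.

No frequency follows until both the extent and the strength of the signal are examined. The team should keep peptides matching only UGT2B17 and define the scorable region as all residues they cover in any biopsy. For each biopsy, it should plot the percentage of that region covered against the mean count of non-overlapping peptides spanning it. If two groups emerge, strong and nearly complete signal indicates presence, while weak, scattered signal indicates probable absence. Intermediates stay unresolved. Any added tandem mass tag data need intensity comparisons with same-batch negatives instead, because mixed batches can give negatives almost full coverage. Representative calls should be confirmed by genomic sequencing before absence is described as gene loss.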